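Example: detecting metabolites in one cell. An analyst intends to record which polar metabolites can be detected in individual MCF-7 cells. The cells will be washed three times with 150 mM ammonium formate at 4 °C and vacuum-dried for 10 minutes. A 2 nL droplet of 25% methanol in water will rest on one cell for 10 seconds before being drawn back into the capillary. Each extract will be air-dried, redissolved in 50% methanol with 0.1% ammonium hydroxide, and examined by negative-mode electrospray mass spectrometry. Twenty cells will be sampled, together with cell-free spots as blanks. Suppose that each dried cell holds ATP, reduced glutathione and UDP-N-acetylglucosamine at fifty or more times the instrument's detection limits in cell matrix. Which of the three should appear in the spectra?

Let's follow the molecules through. The cell first meets cold, roughly isotonic ammonium formate, which slows its metabolism and removes salts while largely preserving its membrane. Then it dries, its membranes become leaky and its enzymes stall. It may spend some ATP on the way, but our fiftyfold margin applies to the dried cell, so we only need to ask whether about 98% of anything disappears afterwards.

Now the droplet lands. All three molecules are very soluble in this mostly aqueous solvent, and small molecules diffuse across a cell's width in well under ten seconds. A cell of a few picolitres faces roughly a thousand times its volume, so even incomplete extraction should leave us plenty.

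Could rehydration wake the enzymes that consume ATP? We can't count on 25% methanol to kill them, and ATP is no longer being effectively regenerated. However, it is diluted almost immediately, much of the membrane-bound and cytoskeletal ATPase stays behind, and the tiny extract dries quickly once exposed. We might gain some ADP and AMP, but near-total loss is unlikely. UDP-N-acetylglucosamine has similarly little opportunity to break down.

Next, glutathione meets air and then ammonia, which favours its oxidisable thiolate form. Some may become the disulfide, particularly if the redissolved extract waits for hours. Losing 98% during brief drying and prompt spraying would take unusually fast oxidation, though. The two nucleotides tolerate this short, mildly alkaline exposure, and all three ionise well as anions, with matrix suppression already included in our margin.

We should therefore see all three above the cell-free blanks, with singly deprotonated ions near m/z 506 for ATP, 306 for reduced glutathione and 606 for UDP-N-acetylglucosamine. Their ratios may have shifted from those in the living cell, but the procedure should establish their presence.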